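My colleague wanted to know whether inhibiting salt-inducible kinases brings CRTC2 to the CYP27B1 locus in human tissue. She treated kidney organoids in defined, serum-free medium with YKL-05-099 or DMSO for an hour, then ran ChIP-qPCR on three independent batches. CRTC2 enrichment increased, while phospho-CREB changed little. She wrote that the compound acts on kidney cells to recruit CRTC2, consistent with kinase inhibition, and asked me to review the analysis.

I first considered whether anything could stand between the drug and the responding cells. In a living animal, this compound can raise circulating parathyroid hormone (PTH), which produces its own substantial response at kidney enhancers. Crediting the kinase then requires a hormone time course and an unrelated inhibitor that leaves PTH unchanged. The rise is not seen consistently across laboratories, so anyone dosing animals should look for it in their own serum samples.

Her experiment, however, used kidney organoids in defined medium. They contain no parathyroid tissue and receive no blood, so the drug has no gland from which to release PTH. Hormone sampling and receptor blockade are unnecessary here.

The ordinary analysis is appropriate. She should express each immunoprecipitation as a percentage of input, divide the treated value by the DMSO value within each batch, and report the three ratios with their spread. IgG and a negative genomic region will show whether the baseline is too close to background for a stable ratio. Provided those routine checks pass, I would keep her conclusion as written.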